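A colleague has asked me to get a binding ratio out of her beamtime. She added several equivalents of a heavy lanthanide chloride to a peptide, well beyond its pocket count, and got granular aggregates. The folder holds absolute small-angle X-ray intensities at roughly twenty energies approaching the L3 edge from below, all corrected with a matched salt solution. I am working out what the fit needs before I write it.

My first instinct is a homogeneous sphere of peptide and metal. But that makes every ion in the aggregate a bound ion. Her correction removes only bulk salt, so any enrichment inside could leave me about ten times too high. Adding counterion chloride to the complex would still assign all the metal to peptide.

So I need three ingredients: peptide·Lnₓ, independent LnCl₃ and water. Each solute gets its own mass density and volume fraction φ, which set its number density n. Metal density is then m = xn₁ + n₂, and contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w, with Z electrons per formula and ρ_w water's electron density.

I will extract the nonresonant, cross and resonant curves and fit them together as Δρ², Δρ·m and m² times one lognormal sphere term. Her answer is x, whereas m/n₁ would bring the salt back.

Both solutes share a form factor, so I must scan x, refitting everything else, and see how my bounds move it. This model has had little testing, so I will also request ICP-OES and ultraviolet absorbance on washed pellets, and trust those if x wanders.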